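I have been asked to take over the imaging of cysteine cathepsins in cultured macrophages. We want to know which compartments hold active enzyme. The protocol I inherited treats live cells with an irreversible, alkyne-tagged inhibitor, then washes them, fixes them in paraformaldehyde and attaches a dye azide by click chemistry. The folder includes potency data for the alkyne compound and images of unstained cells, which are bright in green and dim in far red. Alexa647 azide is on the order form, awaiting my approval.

An inhibitor, Alexa647 and fixed cells together make me pause. When an inhibitor has to bind while carrying a dye, the dye is roughly half of the ligand. Even on a solvent-exposed linker it can move potency by a hundredfold, and a weakened conjugate may work on live overexpressing cells but fail after fixation. If that were my reagent, I would start with Alexa488 and measure the conjugate against its parent before thinking about background.

What actually binds here, though? It is the alkyne compound, whose potency we already have. By the time the dye arrives, the inhibitor is covalently attached to the enzyme. The dye has no part in recognition, and washing will not release the inhibitor. I can choose on optical grounds, and those favor Alexa647.

That leaves the routine work.

1. I will treat live cells at the protocol's dose and time. A parallel set will get an untagged active-site inhibitor first, to show which labeling depends on the active site.

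2. I will keep another set free of alkyne but take it through the whole click reaction, to reveal any dye that simply sticks to cells.

3. I will wash, fix and permeabilize all sets together, since the charged azide needs a route inside.

4. I will run the copper-catalyzed reaction with Alexa647 azide and freshly made ascorbate, then wash thoroughly to remove free dye.

5. I will counterstain for lysosomes and endosomes in other channels, with single-color samples to check bleed-through.

6. I will image everything at the same settings and assign to compartments only the signal that exceeds both controls.

There is no need to compare dyes for binding in this job. I am approving the order as written.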